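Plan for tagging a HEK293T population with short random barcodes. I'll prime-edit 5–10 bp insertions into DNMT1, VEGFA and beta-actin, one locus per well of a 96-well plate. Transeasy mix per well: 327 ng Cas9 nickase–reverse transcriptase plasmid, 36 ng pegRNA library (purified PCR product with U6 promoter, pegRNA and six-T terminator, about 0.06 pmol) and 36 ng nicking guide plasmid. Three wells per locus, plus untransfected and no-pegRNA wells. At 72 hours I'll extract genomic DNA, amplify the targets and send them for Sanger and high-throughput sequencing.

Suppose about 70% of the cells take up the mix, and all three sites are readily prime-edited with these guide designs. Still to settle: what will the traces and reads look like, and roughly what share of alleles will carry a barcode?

The pegRNA template is linear, so exonucleases could shorten its life. However, 0.06 pmol is roughly three times the copy number in 36 ng of a 3 kb plasmid, and the complete U6 cassette should transcribe well during the first day or two. Guide supply should be adequate.

Expect barcodes on roughly 10–30% of alleles, varying by locus, given 70% uptake and editing of only some alleles per cell. Sanger traces will be clean up to the insertion, then show low mixed peaks beneath the dominant wild-type sequence. Sequencing reads will resolve diverse 5–10 bp insertions at the programmed position, plus a smaller share of indels. Both controls should read as wild type.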